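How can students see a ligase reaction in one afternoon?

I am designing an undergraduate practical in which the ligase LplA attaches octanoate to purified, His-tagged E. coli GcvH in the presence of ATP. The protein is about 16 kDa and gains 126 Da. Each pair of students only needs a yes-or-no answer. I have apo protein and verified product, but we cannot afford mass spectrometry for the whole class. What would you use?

Use ordinary 12% SDS-PAGE and have students read the lower GcvH band as product. The mass gain suggests that nothing will show, but mass poorly predicts how this small acidic protein migrates. Octanoylation makes it run visibly faster, and the pair is clearer than on a 12% native gel. Before class, mix your two standards and adjust the load and run time until they separate. Students then quench directly in SDS loading buffer, to 1× final, and run their samples beside apo and no-enzyme controls, which identify the bands more reliably than the ladder.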